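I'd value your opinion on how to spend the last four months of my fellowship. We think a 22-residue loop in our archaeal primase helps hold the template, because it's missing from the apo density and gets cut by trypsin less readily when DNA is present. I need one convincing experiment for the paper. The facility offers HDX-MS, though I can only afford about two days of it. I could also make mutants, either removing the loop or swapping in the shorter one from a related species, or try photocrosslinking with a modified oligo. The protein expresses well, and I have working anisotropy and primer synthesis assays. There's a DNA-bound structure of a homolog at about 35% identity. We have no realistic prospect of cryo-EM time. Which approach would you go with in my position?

I'd make the mutants. Your claim is that the loop helps hold the template, and they test that with assays you already have. HDX would mostly repeat the trypsin result, since protection can't distinguish contact from indirect ordering.

1. Spend the first month making a deletion bridged by a short flexible linker, the swap, and two or three alanine mutants of conserved basic or aromatic loop residues. Choose junctions using the homolog structure, keeping any residues at the loop's edges that contact DNA, since losing one can make the whole loop look essential. The alignment may be uncertain there, so spare conserved arginines and lysines at the edges too, and mutate them singly in the intact protein. Include a mutant predicted to face away from the DNA as a control.
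2. Check folding by gel filtration and thermal melt, and confirm that the preps are free of nucleic acid.
3. Measure binding by anisotropy in triplicate, with the probe well below the Kd. Try two salt concentrations, because low salt can hide a defect.
4. Titrate template in the synthesis assay. Weaker binding, with activity recovering at high template, would be your convincing figure, especially from a point mutant within the loop's body.

The swap is the least decisive alone, as the shorter loop may do the same job. If binding is unchanged, check product lengths, because the loop may matter during initiation or extension.

Review things at ten weeks. Turn to photocrosslinking if reviewers are likely to demand direct contact, allowing time to map the site, and use the HDX days if the mutants won't fold.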